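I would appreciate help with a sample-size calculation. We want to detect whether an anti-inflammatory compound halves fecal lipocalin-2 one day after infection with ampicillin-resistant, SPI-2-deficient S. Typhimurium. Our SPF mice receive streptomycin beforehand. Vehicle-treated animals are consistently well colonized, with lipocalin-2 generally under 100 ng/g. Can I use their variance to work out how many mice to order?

Not yet, because your controls are below the 200 ng/g inflammation threshold, leaving little to suppress. Streptomycin's surviving microbiota can allow this despite functional SPI-1.

Reconfirm resistance and pilot one gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, 24 hours before 5 × 10^7 CFU orally. Lipocalin-2 may be about 100-fold higher, but evidence across colonies is thin, so verify colitis histologically. Using that pilot's log10 standard deviation, s, allow roughly 16s²/0.301² mice per arm for 80% power at two-sided 5% significance. Pretreat both arms identically.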